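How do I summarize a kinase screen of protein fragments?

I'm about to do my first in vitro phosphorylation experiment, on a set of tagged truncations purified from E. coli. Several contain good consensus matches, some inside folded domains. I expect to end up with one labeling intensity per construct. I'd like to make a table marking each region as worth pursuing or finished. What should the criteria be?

Don't mark a region with consensus matches as finished because of one blank construct. A shorter piece of a negative fragment can be phosphorylated efficiently. The evidence is narrow, amounting to one fragment pair from a kinesin with Aurora B, so find out whether your protein behaves that way.

Clone a smaller piece around the matches in each blank construct, and assay it next to its parent at equal loading. Supply any activator your kinase needs and include a known substrate. Score only bands missing from the kinase-dead, tag-only and no-substrate lanes. Labeling the parent with a different kinase is no shortcut, since a fragment can accept phosphate from one kinase and still be missed by another. Strong labeling elsewhere in the protein is no reason to skip the comparison either.

In your table, write "lower priority, not excluded" when both pieces are blank and the known substrate works. Write "keep, first assay suspect" when both label. When only the smaller piece labels, write "candidate", map the residue, and look for its phosphorylation in native protein.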